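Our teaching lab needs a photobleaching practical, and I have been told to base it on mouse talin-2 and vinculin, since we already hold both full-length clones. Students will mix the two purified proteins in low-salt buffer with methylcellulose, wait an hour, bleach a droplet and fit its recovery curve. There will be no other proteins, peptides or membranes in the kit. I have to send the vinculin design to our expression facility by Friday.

Disrupting both of vinculin's head–tail contacts comes first. I will align the mouse and human proteins and order full-length vinculin with the equivalents of human N773A, E775A, K944Q, R945Q and K1061Q. The usual "activated" version has only the first two, leaving one contact intact, so it would probably give students nothing to bleach with closed talin-2. The talin-binding D1 piece should also fail. Because I am extrapolating from human vinculin, I will test the five-site and two-site versions side by side for droplets before the class.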